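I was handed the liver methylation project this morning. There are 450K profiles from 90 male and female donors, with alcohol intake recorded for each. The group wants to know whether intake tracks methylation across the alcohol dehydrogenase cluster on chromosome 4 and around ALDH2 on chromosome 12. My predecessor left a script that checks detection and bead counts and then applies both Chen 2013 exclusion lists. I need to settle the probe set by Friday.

Is there any reason to change the script? I remember that polymorphism lists are patchy on the sex chromosomes. Chen's skips X and Y altogether, while the cross-reactive list published with it includes them. If I had an X-linked candidate, the overall removal rate would tell me nothing about whether its probes had been screened. I would count entries per chromosome and move to a recent annotation, looking for something like 150–180 flagged X probes above 1% allele frequency.

But my targets sit on chromosomes 4 and 12. Both are autosomes, which the list covers, so its missing X entries affect none of my tests. I have no Y targets needing separate detection checks either.

I will run the script as it stands, with donors pooled for quality filtering, and then extract the two regions. I will note how many probes each step removes from them, record the list versions and frequency threshold, and go on to model methylation against intake.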